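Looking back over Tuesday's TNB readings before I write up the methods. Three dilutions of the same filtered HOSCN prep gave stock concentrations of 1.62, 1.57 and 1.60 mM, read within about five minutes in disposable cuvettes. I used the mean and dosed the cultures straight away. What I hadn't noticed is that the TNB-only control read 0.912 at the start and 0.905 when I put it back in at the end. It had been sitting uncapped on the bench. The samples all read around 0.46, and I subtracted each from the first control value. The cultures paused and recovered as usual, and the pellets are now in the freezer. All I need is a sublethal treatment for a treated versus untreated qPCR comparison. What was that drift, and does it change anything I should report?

The drift was most likely slow air oxidation of TNB back to DTNB, and it changes nothing about your experiment. A difference of 0.007 is also small enough to come from reseating a disposable cuvette or from slight instrument drift, so there is no need to chase it.

1. The effect on your concentration is tiny. Your absorbance difference was about 0.452 using the first control and would be 0.445 using the last. At most, that lowers the stock estimate by about 1.5%, from 1.60 to 1.57 mM.

2. That shift is within your measurement scatter. Your three dilutions span about 3%, which is good agreement for this assay.

3. The treatment did what you needed. The cultures paused and recovered as usual, showing that the dose was active and sublethal, and your treated versus untreated comparison doesn't depend on knowing it to within a few percent.

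Keep 1.60 mM as the stock concentration and report the nominal dose you calculated from it. The drift can stay in your notebook, with no correction or mention in the paper.

For the methods, you could write: "HOSCN was quantified after filtration by the loss of TNB absorbance at 412 nm relative to a TNB-only control. The stock concentration was taken as the mean of three dilutions, and cultures were dosed immediately to a nominal concentration of [X] µM, which caused a transient growth arrest followed by recovery."

Add the extinction coefficient you used (usually 14,150 M⁻¹ cm⁻¹), the stoichiometry of two TNB per HOSCN, and the medium, culture density and time from dosing to harvest. The three readings are technical replicates of one preparation, so give the number of biological replicates for the qPCR separately.

For longer assay sessions, keep the TNB capped and out of the light, and reread the control every few samples. Tuesday's pellets are fine to take on to RNA extraction.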